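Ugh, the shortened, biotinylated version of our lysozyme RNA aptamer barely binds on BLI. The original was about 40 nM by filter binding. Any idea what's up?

My best bet is that truncation disrupted the fold, but you also changed the tag and the assay. Run the original, the untagged short RNA and the biotinylated short RNA together by filter binding, using them as competitors against labeled original if that's easier.

1. If both short versions fail, you probably removed a contact or weakened a supporting stem. Compare predicted folds, then restore 5 to 10 nt at each trimmed end or add two or three GC pairs to the closing stem.

2. If only the biotinylated version fails, the tag is interfering. Move it to the other end with a TEG spacer.

3. If all three bind, suspect immobilization or buffer. Add a spacer, reduce loading and match the filter-binding buffer, especially salt and magnesium, since lysozyme binding to RNA is very salt sensitive. Refold before loading by heating to 80 °C for two minutes without magnesium, then adding it during cooling.

Lysozyme is only 14 kDa and very cationic, so a small signal can disappear into background sticking. Titrate from about 10 nM to 2 µM with 0.02% Tween 20, and inspect the raw traces from both RNA-free and scrambled RNA sensors.

As a fallback, capture the full-length aptamer through an added tail annealed to a biotinylated oligo.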